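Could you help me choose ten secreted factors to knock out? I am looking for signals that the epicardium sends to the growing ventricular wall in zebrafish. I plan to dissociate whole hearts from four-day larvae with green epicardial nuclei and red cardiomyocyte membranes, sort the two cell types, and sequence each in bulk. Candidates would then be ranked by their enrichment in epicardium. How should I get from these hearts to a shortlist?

Image intact four-day hearts confocally before sorting, and find out where any epicardial cells with red signal sit. In such larvae, some ventricular epicardial cells are weakly red, for unknown reasons. A green-only gate discards them, probably tilting your shortlist towards the outflow tract. If your images show them on the ventricle, collect double-positive live singlets with the epicardium and take red-only cells as cardiomyocytes. Compare postnb, wt1a, ttn.2 and myh7 between the fractions, which will expose only gross muscle contamination. Then rank your candidates from that inclusive sample.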